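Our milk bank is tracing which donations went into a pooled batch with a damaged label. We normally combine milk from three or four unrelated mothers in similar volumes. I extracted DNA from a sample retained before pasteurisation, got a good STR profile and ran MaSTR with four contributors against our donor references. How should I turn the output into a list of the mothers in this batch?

Build your list from the Overall LR, running three contributors as well as four. For each mother, it calculates a whole-profile likelihood ratio in every contributor position and averages them, which tests whether she is in the pool at all. Check your manual, as it may appear as "sub-sub-source".

Avoid the Simple ("sub-source") LR. It disregards position between loci, so if only three mothers contributed, your current run will probably put absent mothers above 1, however good the DNA. Their Overall LRs should be about 1 or less. This rests on little testing, so try a documented batch with one contributor added first.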